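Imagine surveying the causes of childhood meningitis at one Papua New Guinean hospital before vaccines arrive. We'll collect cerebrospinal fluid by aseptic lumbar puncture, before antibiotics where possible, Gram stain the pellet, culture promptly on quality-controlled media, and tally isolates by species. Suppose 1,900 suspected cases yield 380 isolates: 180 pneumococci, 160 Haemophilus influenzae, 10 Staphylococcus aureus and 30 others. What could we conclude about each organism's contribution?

Of 380 isolates, pneumococci make up 47%, H. influenzae 42%, S. aureus 2.6% and others 7.9%. Turning these into causes assumes that each isolate came from infected fluid.

A lumbar puncture crosses skin, and even aseptic collection occasionally picks up its organisms. That opportunity arises in all 1,900 samples, so contamination of just 0.5% would supply all ten S. aureus isolates. Such a rate is plausible, whereas true staphylococcal meningitis is uncommon without trauma, neurosurgery or infection elsewhere. Media quality control cannot detect this. Contamination cannot reasonably explain 340 isolates of two classic meningeal pathogens that seldom live on skin.

Culture also misses cases. Only about 20% of suspected cases yielded an isolate. Many of the remainder will not have had bacterial meningitis, but earlier antibiotics suppress fragile organisms, and routine culture misses tuberculosis and viruses. Modestly unequal recovery could reverse the narrow gap between the two leaders.

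Pneumococcus and H. influenzae are therefore the dominant, roughly equal causes of culture-positive meningitis at this hospital, together providing 89% of isolates. S. aureus should be reported as 2.6% of isolates with its causal role unestablished, since many or all could be contaminants. Those ten cases, and the 30 others, need checking against the Gram stain, fluid white cell count, glucose, protein, blood cultures and clinical history before being counted as causes.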